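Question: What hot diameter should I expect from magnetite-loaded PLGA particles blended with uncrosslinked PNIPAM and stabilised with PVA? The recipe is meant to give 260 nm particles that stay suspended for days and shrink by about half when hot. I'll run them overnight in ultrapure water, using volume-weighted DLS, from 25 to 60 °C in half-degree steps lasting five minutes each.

Best answer: People will warn you about magnetite settling overnight, but particles that stay suspended for days should manage one night. The catch lies in treating "about half" as a property of the recipe alone. When something comes apart and re-forms at a transition, the result can depend on the time it was given, and can remain that way afterwards.

These particles seem to break up at around 32–35 °C, with quick heating possibly nucleating a larger number of smaller globules. Your schedule works out at 0.1 °C/min. Formulations vary, but I'd expect something near 240 nm, a reduction of only about a tenth. That would look just like a failed synthesis, and extra hours at the top are unlikely to improve it.

The large reduction needs fast heating through the transition. Measure at 25 °C, send the sample straight to 60 °C at 10 °C/min or better, and take five readings after roughly 30 seconds, waiting longer if they drift. A responsive batch should then come much nearer to 130 nm. Check that it recovers at 25 °C, and repeat three to five times. Keep the overnight run for finding the transition, and report the shrinkage from the jumps, stating the sample's real heating rate, the weighting, the medium and the time spent hot.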